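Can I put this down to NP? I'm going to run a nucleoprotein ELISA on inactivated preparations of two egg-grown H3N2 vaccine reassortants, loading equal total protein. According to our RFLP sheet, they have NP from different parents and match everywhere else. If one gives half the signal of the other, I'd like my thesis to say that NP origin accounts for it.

You need more than that sheet. Amino acid differences from the parents are almost universal in egg-grown vaccine reassortants, and now and then a stock with a tidy digest shows both parental versions of a segment by Sanger. Your ELISA could be responding to either.

Sequence the exact passages behind your preparations, all eight segments, with both parents for comparison. Look at the chromatograms themselves for mixed bases. Then repeat the ELISA on verified clones, including some from separate crosses. Write that sentence only if the signal follows NP origin rather than a shared substitution.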